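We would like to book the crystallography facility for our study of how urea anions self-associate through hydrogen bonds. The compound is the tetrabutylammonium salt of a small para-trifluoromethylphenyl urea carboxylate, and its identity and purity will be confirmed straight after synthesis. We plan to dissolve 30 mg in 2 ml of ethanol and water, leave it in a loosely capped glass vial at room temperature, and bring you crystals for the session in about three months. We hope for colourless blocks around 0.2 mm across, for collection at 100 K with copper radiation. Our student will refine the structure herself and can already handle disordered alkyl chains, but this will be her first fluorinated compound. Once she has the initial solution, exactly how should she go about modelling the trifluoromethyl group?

We would normally expect an aryl CF3 to be rotationally disordered, and cooling to 100 K may just freeze in several orientations. Copper radiation is no obstacle, since absorption by a small light-atom crystal is readily corrected.

But we are confirming the identity of fresh material and measuring a crystal picked after three months in wet ethanol. Could the group have changed? Aryl CF3 is usually very robust, but ours is para to an NH. Deprotonation there can expel fluoride through an aza-quinone methide, with water eventually converting the group to a carboxyl. Our salt supplies a weak base, and glass can take up fluoride.

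Against that, a carboxylate in aqueous ethanol will barely deprotonate a urea. It becomes more basic as solvent escapes, though, so we cannot quite dismiss the risk, and a minor product could crystallize from a largely intact batch. Restrained, partly occupied fluorines could then disguise a carboxyl as disorder.

So we should have her inspect the difference map before assigning any fluorines. For CF3, we expect three peaks about 1.33 Å from a tetrahedral carbon, or a ring of density beyond it. Two peaks coplanar with the carbon and its ring attachment, about 1.25 Å out and roughly 120° apart, suggest carboxylate. If she sees that, or an unexplained octahedron suggesting hexafluorosilicate, we should check crystals from that vial by fluorine NMR and mass spectrometry before going on.

Otherwise, she should refine three fluorines and keep a single orientation if the ellipsoids and residual density are reasonable. If peaks remain between them, she should add a second set in SHELXL using PART 1 and PART 2, with occupancies coded 21 and -21. She should apply separate SADI restraints to the C–F, F···F and ipso-carbon···F distances, then refine anisotropically with RIGU and SIMU, keeping the split only if the occupancy is stable and the map improves.

We expect intact CF3 in one or two orientations, with moderate confidence given the long wait, and that is the model to build once the map supports it.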